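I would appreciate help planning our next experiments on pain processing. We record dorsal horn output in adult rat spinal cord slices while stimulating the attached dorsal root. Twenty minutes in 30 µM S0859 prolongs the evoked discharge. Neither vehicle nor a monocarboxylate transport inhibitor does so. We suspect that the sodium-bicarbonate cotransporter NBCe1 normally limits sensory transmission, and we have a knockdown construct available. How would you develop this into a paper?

Your discharge could be longer because synaptic inhibition has weakened. At 50 µM, S0859 can remove postsynaptic GABA-A responses within minutes while leaving glutamatergic currents working. The limited culture evidence does not establish potency at 30 µM in slices, and neither of your controls tests it.

1. Apply focal 30 µM isoguvacine in tetrodotoxin before, during and after your twenty-minute exposure. Use whole-cell recording with defined chloride and strong pH buffering.
2. Collect responses at several voltages and fit I = g(V − E_GABA). Calculate 1 − g_drug/g_baseline and compare it with vehicle rundown. Reduced g points to receptor inhibition, whereas gradient changes mainly shift E_GABA.
3. If g declines, titrate gabazine to the same decline and stimulate the root without tetrodotoxin. Similar prolongation means disinhibition could explain your observation.
4. Make the knockdown your central experiment, and verify it by measuring pH recovery. Claim a role for NBCe1 only if the discharge lengthens while GABA-A conductance is maintained.

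Until then, describe an effect of S0859 and state that either receptor or transporter inhibition could underlie it.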